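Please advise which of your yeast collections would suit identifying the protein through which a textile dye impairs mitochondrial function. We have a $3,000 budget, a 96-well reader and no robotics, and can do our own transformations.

I don't supply strains, but I'd recommend a pooled multicopy genomic library, such as the Yeast Genomic Tiling Collection, selected for dye resistance. Extra copies of a target often protect the cell, and selection needs no robotics. Ask Horizon Discovery or a neighboring yeast lab about libraries and EUROSCARF about individual strains, and confirm the price and availability of pooled DNA before committing.

1. Measure a dose response in glucose and in glycerol/ethanol, using a respiring strain that matches the library marker, such as BY4741. Greater sensitivity on glycerol/ethanol supports a mitochondrial target. Include cell-free dye blanks, since the dye may absorb at 600 nm.
2. Transform the library on selective glucose plates, aiming for at least tenfold coverage, then pool and freeze the colonies.
3. Plate about 100,000 cells per plate on selective glycerol/ethanol at two or three dye concentrations, starting at the lowest that stops the empty-vector control.
4. Recover plasmids from 20 to 40 resistant colonies and retransform fresh cells to exclude chromosomal mutations.
5. Sequence the insert ends, look for overlapping regions and subclone individual genes. Expect some efflux hits, such as PDR5, which are unlikely to be the target.
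6. Test whether reducing each candidate's dosage sensitizes cells, then assay the protein's activity or dye binding, because resistance alone doesn't establish a target.

BY4741 is defective in the respiratory regulator Hap1, a mild weakness that may reveal rescue hidden in a more robust strain like W303. That is uncertain for dyes, so retest hits in both, without discarding those that protect only BY4741.

As planning allowances, I'd set aside $1,200 for the library and strains, $800 for consumables and sequencing, and $1,000 for validation.

The best alternative is the pooled, barcoded heterozygous deletion collection, particularly if you can borrow it and get inexpensive sequencing. It can reveal subunits of complexes that overexpression misses. Sequencing spontaneous resistant mutants is another affordable fallback. A complete arrayed collection would strain both your budget and your pipetting time.

Before buying, check whether the dye rapidly collapses membrane potential, with controls for optical interference. Lipophilic cationic dyes can accumulate in mitochondria and disrupt the membrane without having a single protein target.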